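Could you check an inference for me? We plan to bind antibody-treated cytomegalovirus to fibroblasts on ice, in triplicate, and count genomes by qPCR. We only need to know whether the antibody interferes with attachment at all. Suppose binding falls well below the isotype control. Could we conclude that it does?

You are reading a staged process early, and early readings can miss failures still to come. Bacteria with damaging edits in essential genes, for instance, can remain detectable at first and vanish with further growth. Similarly, virus that binds normally on ice can be retained half as well at 37°C, possibly because the inhibitor blocks a firmer second contact.

That error hides inhibition, so it matters when cold binding looks unchanged. In your scenario it has already fallen. Any further loss in the warm would add to an effect you had found, and could not turn your yes into a no.

Run the cold assay as planned, normalize genomes to cell number, and report a reproducible drop as impaired initial attachment.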